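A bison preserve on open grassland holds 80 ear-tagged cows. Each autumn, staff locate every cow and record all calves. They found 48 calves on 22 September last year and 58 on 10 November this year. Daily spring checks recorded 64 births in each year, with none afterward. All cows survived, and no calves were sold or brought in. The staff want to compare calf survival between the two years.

Calves counted equal births multiplied by survival and by the fraction of living calves found. Dividing by cows counted, with no cow deaths, gives observed ratio = births per cow × survival × (calf detection/cow detection).

That last factor matters when observers sample only the conspicuous groups in a herd. If mothers join those groups late, the ratio can rise over autumn despite deaths, and the effect of survey date must be estimated. Here, staff locate every cow and record all calves, so the factor equals one on both dates.

Rearranging leaves the usual formula, survival = observed ratio/births per cow. Births per cow were 64/80 = 0.80. Last year's survival was therefore (48/80)/0.80 = 0.75, and this year's was (58/80)/0.80, or about 0.91.

A cohort can only shrink, so at least 58 of this year's calves were alive on 22 September. The staff can report, without adjustment, that survival to that date was higher this year by roughly 16 percentage points or more.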